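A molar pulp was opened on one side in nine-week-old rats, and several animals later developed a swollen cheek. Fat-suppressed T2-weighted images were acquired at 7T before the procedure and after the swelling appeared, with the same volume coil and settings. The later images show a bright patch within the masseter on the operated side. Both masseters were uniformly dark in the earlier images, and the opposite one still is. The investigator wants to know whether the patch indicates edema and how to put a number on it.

The usual approach reads T2 brightness as edema, and its flaw is that some tissue is bright when healthy. In young rat molars, sound pulp horns are routinely bright, so a bright horn cannot establish pulpitis.

With a long repetition time, signal is approximately S = k × ρ × exp(−TE/T2), where k is instrument sensitivity, ρ is proton density and TE is echo time. Dividing the patch signal by that of a reference with equal sensitivity cancels k:

R = (ρ_patch/ρ_ref) × exp[TE × (1/T2_ref − 1/T2_patch)].

Extra free water raises proton density and lengthens T2, pushing R above one. That misleads if the two regions already differed in health. Here both muscles started uniformly dark, so R began near one and the brightness is new.

The ordinary reading therefore holds. Outline the patch, divide its mean intensity by that of the matching region in the opposite masseter, and repeat at the same locations in the earlier scan. Report the increase as consistent with edema.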